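The rinse water poured off a soil's heavy mineral fraction carries away more than the salt used to separate it. Organic carbon goes too, probably dissolved or on dispersed particles, and some soils lose more than others. The washed fraction therefore understates what was there.

Heart attack records have a similar leak. Where emergency department deaths are billed as outpatient visits, they drop out of inpatient data and flatter the country's mortality. Restoring them to both the deaths and the case count corrects that omission.

Each shortfall arises because part of the target went somewhere that nobody counted. Bear that in mind with requests like this one.

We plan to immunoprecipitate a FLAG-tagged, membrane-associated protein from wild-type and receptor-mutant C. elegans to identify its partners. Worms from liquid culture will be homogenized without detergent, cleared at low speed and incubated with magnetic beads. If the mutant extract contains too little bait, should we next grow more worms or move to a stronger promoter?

Do neither until you have looked in the pellet, which is your rinse water and your outpatient file. The mutant may make ample bait but carry more of it on membranes that sediment. You would then wrongly blame expression, and scaling up would still miss the partners of that sedimenting pool.

In detergent-free worm homogenates, even 1,000 rpm can remove a large share that varies with genotype, enough to imitate a twofold loss. Treat clearing as your first fractionation. For each strain, save uncleared input, resuspend the pellet to the supernatant's volume, boil all three in SDS sample buffer and blot equal volumes. If the mutant's total is undiminished and its pellet enriched, test solubilization before clearing. Investigate expression only if the total is low.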